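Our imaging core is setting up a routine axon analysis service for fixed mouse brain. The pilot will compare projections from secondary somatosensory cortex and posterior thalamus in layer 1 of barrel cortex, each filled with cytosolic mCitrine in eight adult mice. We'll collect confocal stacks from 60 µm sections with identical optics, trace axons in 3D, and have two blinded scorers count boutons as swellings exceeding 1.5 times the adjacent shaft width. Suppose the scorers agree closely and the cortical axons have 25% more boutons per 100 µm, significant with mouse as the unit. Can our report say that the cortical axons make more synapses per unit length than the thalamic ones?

I have a count of swellings and a proposed claim about synapses, so I first need to know whether the count is sound. Blinding and close agreement make scorer bias unlikely, the shared fluorophore and optics remove the obvious imaging differences, and testing by mouse avoids pseudoreplication. I can accept that the cortical axons have more swellings meeting this criterion.

To turn that into a synapse comparison, I need the number of synapses per counted swelling to be similar in the two pathways. An imperfect proxy would be tolerable if its errors cancelled, as they might for one axon type under two conditions. Here the axons come from different classes of neuron. A bouton can make no synapse, one or several, and synapses can also sit on stretches with no obvious swelling, though studies disagree on how large the resulting mismatch is. Thalamocortical boutons are often multisynaptic in layer 4, although I don't know the corresponding figure for posterior thalamic axons in layer 1. Cytosolic mCitrine reveals none of this.

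The threshold may also treat the pathways differently. Thin shafts are at or below confocal resolution, so their apparent width is largely set by the optics, and differences in calibre or bouton size will change which swellings pass 1.5 times that width. Both scorers would share this error.

Could the effect be large enough to survive anyway? If cortical axons made one synapse per counted bouton, thalamic axons would need only 1.25 to erase the difference, and anything higher would reverse it. An extra contact at one bouton in four is entirely plausible.

The synapse claim therefore carries a real risk of being wrong even in direction. I would report that the cortical axons have 25% more morphologically defined boutons per unit length, and state that synapse density was not measured.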